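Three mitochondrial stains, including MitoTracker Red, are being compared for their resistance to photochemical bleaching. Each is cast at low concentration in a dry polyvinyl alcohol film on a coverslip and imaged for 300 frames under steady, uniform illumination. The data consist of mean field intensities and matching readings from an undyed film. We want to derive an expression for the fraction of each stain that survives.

The dry film holds the dye still. In live cells, dye can escape illuminated mitochondria and fluoresce in the endoplasmic reticulum, making frame-by-frame mitochondrial masks necessary. Here it cannot relocate, so the field mean suffices.

At frame n, intensity is I(n) = aN(n) + B(n), where N counts fluorescent molecules, a is each molecule's contribution, and B is the blank. Steady illumination keeps a constant, so subtracting and dividing gives N(n)/N(1) = [I(n) − B(n)]/[I(1) − B(1)].

Plot this fraction. The slowest decline identifies the most photostable stain in this film under this light.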